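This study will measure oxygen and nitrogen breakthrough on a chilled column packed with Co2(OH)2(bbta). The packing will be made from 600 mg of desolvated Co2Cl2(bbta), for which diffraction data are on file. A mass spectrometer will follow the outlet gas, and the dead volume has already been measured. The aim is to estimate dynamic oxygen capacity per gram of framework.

**Primary quantity.** Capacity will be calculated as retained oxygen, corrected for dead volume, divided by activated bed mass. If a tenth of the bed is nonporous, capacity will read about a tenth low. We will therefore avoid exchange with KOH, which can deposit Co(OH)2 even while chloride disappears and framework reflections persist.

**Preparation.** The solid will receive three successive 24-hour treatments at room temperature, each in 600 mL of fresh 1 M aqueous ammonia. This provides a large reserve of base at low hydroxide concentration. Water soaks, changed daily, will follow for three days, or longer if still basic. After a methanol rinse, the powder will be evacuated at 160 °C for 12 hours and packed under nitrogen.

**Acceptance.** Evidence favoring ammonia is limited and mixed across laboratories, so we will qualify the batch before interpreting any curves. Appreciable residual chlorine will trigger another soak. Co(OH)2 reflections, or carbon and nitrogen clearly below the calculated 23.25% and 27.11%, will halt analysis until inorganic impurity and retained water have been investigated.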